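Brain scans seem clean if their results are unrelated to average head motion. That reading overlooks the corrupted frames already deleted: results can still depend on how many each person lost. In any field, inspecting what survives a cleanup cannot tell you how much it removed.

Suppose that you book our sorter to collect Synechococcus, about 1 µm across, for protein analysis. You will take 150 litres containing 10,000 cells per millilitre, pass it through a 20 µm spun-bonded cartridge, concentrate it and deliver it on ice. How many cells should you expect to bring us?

Multiplying volume by concentration gives 1.5 billion, but assumes that the cleanup costs nothing. Our cytometer sees only survivors, just as the motion average sees only retained frames. The resemblance is one of bookkeeping, since your cells would probably be caught within the cartridge's fibres. Your sample could look excellent and still provide too little protein.

Expect nearer 0.9 billion. Cartridges rated at 20 µm can lose a third or more of these cells, and pleating barely helps. We recommend starting with 35 µm pleated polypropylene, which recovers over 90%, comparable to a 5 µm track-etched membrane. The evidence covers few products, so first run diluted culture through your rig with both. Bring us input and output samples with their volumes, and choose a cartridge whose recovery is close to the membrane's.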